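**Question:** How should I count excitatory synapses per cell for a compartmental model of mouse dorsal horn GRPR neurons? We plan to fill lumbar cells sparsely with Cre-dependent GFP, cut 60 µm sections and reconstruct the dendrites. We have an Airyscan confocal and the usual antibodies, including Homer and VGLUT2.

**Best answer:** Any stain you choose will stand in for synapses on one particular cell type. A marker's sensitivity can differ between types, so a section can look excellent while the cells you need are poorly labelled.

Your obvious choice is Homer, and it would give you a model with too few inputs. Many excitatory synapses on GRPR neurons stain weakly or barely at all for it, although neighbouring synapses are bright and Homer1 mRNA isn't reduced. Nobody knows why, and there is no correction factor.

Label the synapses genetically. Co-inject AAV9-hSyn-flex-PSD95-tagRFP with AAV8-CAG-flex-GFP, starting from about 5 × 10⁹ and 2.6 × 10⁸ genome copies per 300 nl, and thin the labelling until single cells can be traced. Perfuse after roughly 18 days. Since extra PSD95 can alter synapses, compare spine density with fill-only controls. Then count tagRFP puncta in the spines and shafts of cells expressing both constructs.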